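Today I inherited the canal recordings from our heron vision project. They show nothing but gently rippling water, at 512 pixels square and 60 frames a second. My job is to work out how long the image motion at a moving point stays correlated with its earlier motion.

My instinct is to give the Kanade-Lucas-Tomasi tracker a tiny window. Yet lookalike ripples can apparently fool even the default 31-pixel one, and the resulting leaps would weaken the very correlation I'm measuring. I need many ripples per match and a short reach, which means a 129 × 129 window and just one pyramid level. The forward-backward tolerance goes up to 8 pixels, because water mostly fails a tight check. Support for those numbers is only qualitative, so I'll first replay a tracked clip and look for leaps.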